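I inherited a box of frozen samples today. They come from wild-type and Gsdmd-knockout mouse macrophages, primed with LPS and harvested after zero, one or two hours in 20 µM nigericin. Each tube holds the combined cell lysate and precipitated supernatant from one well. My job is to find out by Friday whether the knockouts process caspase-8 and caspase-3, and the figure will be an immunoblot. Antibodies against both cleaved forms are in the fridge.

Does the trigger matter? It would if I were judging shape, since nigericin can swell these knockouts despite active apoptotic caspases, probably osmotically. For imaging I would choose 5 mM ATP and check it against nigericin, because labs disagree about the effect.

But I am measuring cleavage on a blot, and appearance never enters that result. These samples are fine. I will load equal well equivalents, probe for cleaved caspase-8, cleaved caspase-3 and a loading control, and compare the genotypes at each harvest against time zero.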